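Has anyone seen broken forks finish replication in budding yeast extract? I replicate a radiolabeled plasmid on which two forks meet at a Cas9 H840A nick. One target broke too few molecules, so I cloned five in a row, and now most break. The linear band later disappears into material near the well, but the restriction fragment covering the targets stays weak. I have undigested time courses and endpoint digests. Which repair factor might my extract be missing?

**Best answer:** Go back to one target before supplementing anything. In frog egg extract, stacking five targets raises collapse but can abolish detectable completion of synthesis, probably because Cas9 stays bound and obstructs repair. That cause is unproven, and you will need to check whether yeast behaves alike. Your linear molecules can become large products without ever completing synthesis.

Run the single target beside nuclease-dead Cas9, with about six replicates because the readout is noisy. Then account for the modest breakage:

1. From early undigested lanes, calculate the collapsed fraction, f = 2L/(L + C), using linear (L) and circular (C) monomer signals.
2. Extract late samples with phenol–chloroform, since columns lose large products.
3. Digest, and normalize the target fragment to an untargeted fragment and then to the dead-Cas9 reaction.
4. Look for signal above 1 − f/2, adjusted for replication efficiency.

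If nothing exceeds that baseline, try nicking between tet operators with a nicking endonuclease, gel-purifying, and blocking religation with Tet repressor. Suspect the extract only if that substrate also fails.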